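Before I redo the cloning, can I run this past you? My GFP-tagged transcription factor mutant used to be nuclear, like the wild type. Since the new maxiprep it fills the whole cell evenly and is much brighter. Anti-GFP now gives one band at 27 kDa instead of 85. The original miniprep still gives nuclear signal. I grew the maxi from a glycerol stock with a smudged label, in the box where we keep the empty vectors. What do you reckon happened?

You almost certainly grew up empty GFP vector. Free GFP is 27 kDa, spreads through both nucleus and cytoplasm, and is usually much brighter than a fusion, so everything fits that smudged stock. Your miniprep still works, so there's no need to redo the cloning.

- To confirm it, digest the maxi and miniprep side by side with enzymes flanking the insert, adding known empty vector if you have some. The maxi should lack roughly 1.6 kb, judging by your protein sizes.
- To replace it, transform about 1 to 10 ng of the good miniprep, pick a single colony, and digest a small prep before growing the maxi. Do this before you use up any more of the miniprep.
- Send the new prep for whole-plasmid sequencing, which also confirms your mutation, since a digest generally won't distinguish it from wild type.

If the suspect maxi does contain the insert, sequence that too, looking for a frameshift, stop codon or mixture of plasmids. Should the insert turn out to be lost again from a fresh colony, grow it in a stable strain at 30°C.

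Make a clearly labelled glycerol stock from the verified culture, and set aside any mutant data collected with the suspect maxi. Once confirmed as empty, that prep will make a handy GFP-only control.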